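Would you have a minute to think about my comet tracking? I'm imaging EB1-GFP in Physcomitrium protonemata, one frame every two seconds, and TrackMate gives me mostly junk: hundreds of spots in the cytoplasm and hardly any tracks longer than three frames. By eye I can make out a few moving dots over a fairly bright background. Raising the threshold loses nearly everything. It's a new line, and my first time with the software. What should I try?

My best bet is that TrackMate is detecting noise in the cytoplasmic pool, with your two-second interval making linking harder. Plant microtubules grow at roughly 5 µm per minute, so comets move only about 0.2 µm per frame, which is trackable once detection is clean.

First check that the movie contains real comets. Draw a line a few pixels wide along the cell axis and make a kymograph in Fiji. Diagonal streaks at about that speed mean the reporter works. A maximum projection of ten frames should also show short trails.

If so, check the pixel size and frame interval under Image Properties, and make sure time hasn't been read as z. Remove the steady background by subtracting a median projection of the movie from every frame, after correcting any drift or bleaching. Then try the LoG detector with a diameter of about 0.5 µm and subpixel localisation, previewing until most visible comets are caught with a few false spots. Use the simple LAP tracker with a linking distance of 0.5 µm, allowing one missed frame over about 0.7 µm. Keep tracks with at least five spots and around 0.7 µm displacement, since filtering tracks removes noise better than raising the spot threshold. Compare the speeds with twenty or so kymograph measurements.

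If the streaks are faint, improve the acquisition. Grow protonemata in a thin layer of medium on a glass-bottomed dish so they lie against the coverslip, and image one cortical plane every second by spinning disc or oblique TIRF with a high-aperture lens. A narrow GFP emission filter helps exclude chloroplast fluorescence.

If there are still few comets over a bright glow, suspect the line or the cells. Excess EB1-GFP floods the cytoplasm, so screen dimmer independent lines, and use growing tip cells, because squashed or stressed ones lose comets. Should you only need growth speeds, kymographs alone are perfectly publishable.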